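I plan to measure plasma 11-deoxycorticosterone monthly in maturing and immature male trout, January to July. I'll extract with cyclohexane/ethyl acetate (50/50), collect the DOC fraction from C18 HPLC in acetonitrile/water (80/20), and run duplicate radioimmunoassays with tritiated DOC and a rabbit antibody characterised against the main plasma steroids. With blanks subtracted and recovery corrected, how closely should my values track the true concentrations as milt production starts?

What I would actually be counting is antibody-bound tritium, so anything that displaces the tracer or disturbs its binding reads as DOC. My first thought is the other steroids in a ripening male. I would expect DOC at roughly tenths of a nanogram to a nanogram per millilitre, whereas 11-ketotestosterone and 17,20β-dihydroxyprogesterone can reach tens of nanograms or more. The latter rises around spermiation, so even with no DOC present, enough carry-through would produce a convincing peak that blanks, recovery correction and immature fish would not expose.

How much would be enough? A steroid at 50 ng/mL, fully collected and cross-reacting at 1%, would mimic 0.5 ng/mL. With 0.1% cross-reactivity and a tenth entering the fraction, it would mimic only 0.005 ng/mL. At 80% acetonitrile, steroids elute early and close together on C18, so I would not assume perfect separation. Still, an interferent has to pass both the column and the antibody. These major steroids differ from DOC at the side chain or carbon 11, and they are the ones against which the antibody has been characterised. Close relatives such as progesterone are likelier to cross-react, but should be much less abundant. Unless the listed cross-reactivities approach a percent for an abundant steroid, I expect a small contribution.

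I also wonder about lipids and binding proteins, which can change with maturation. Solvent extraction leaves the proteins behind, the column retains most neutral lipid, and recovery correction covers losses, so a large seasonal bias seems unlikely.

I would therefore expect my values to track true unconjugated DOC reasonably closely as milt production starts, to within roughly 10–25% when comfortably on the standard curve. A severalfold rise should be real. Values near the blank, in immature or early-season fish, will be proportionally less certain, so I would trust the peak concentration more than the exact fold increase.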